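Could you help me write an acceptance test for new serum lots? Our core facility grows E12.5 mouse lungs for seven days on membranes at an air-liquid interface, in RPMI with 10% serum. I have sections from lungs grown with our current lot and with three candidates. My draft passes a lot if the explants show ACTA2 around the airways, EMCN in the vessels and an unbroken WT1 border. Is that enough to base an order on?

Borrowing pass criteria from embryonic anatomy is customary, but here it could reject good serum. After a week in culture, even healthy lungs may lack a WT1 border, and ALDH1A2 is no dependable substitute.

Stain your current-lot explants alongside uncultured E14.5 lung first. Unless those explants reproducibly show the border, delete that requirement and enter mesothelium as "not assessable." The evidence for this marker failure is limited, so let that run decide. Keep ACTA2 and EMCN if they label the expected structures, then confirm that your current lot passes when scored blind.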